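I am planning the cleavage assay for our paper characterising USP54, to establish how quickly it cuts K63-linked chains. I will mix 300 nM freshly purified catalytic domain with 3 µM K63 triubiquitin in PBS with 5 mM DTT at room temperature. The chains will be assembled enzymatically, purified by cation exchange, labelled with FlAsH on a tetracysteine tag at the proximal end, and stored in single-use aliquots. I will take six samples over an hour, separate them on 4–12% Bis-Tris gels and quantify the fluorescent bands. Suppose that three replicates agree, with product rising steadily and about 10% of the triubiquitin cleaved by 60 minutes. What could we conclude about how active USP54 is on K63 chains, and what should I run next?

Ten percent of 3 µM is 0.3 µM cleaved by 0.3 µM enzyme, so we'd have about one turnover per enzyme per hour. That is slow, but does the slowness belong to USP54?

Steadily rising product argues against the enzyme dying during the assay, and substrate is barely depleted. DTT might strip some FlAsH, but similar losses from substrate and product would cancel in within-lane ratios. Cutting either linkage shortens the fluorescent species, so the proximal label hides neither cut.

What enters the reaction with the chains is harder to dismiss. We purify them, then label them, with no stated cleanup afterwards. Any leftover FlAsH and ethanedithiol therefore reach USP54, which depends on a catalytic cysteine and zinc-binding sites. Arsenicals bind neighbouring thiols, and dithiols can bind zinc. Free reagent at just a tenth of the chain concentration would equal our enzyme concentration. DTT may protect it, but we can't assume so, and replicates from one batch would share any inhibition. The attached tag could also hinder binding.

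Finally, triubiquitin may be too short for efficient cleavage if USP54 contacts several ubiquitins. So we could conclude that the domain cuts this preparation slowly, but not yet that it is intrinsically weak on K63 chains.

Next, let's repeat the time course with the same tagged triubiquitin in three states: never labelled, labelled as planned, and labelled then repurified by size exclusion. We should run untagged K63 triubiquitin and tetraubiquitin alongside, match concentrations, and quantify everything by total protein stain. Rescue by repurification would implicate carryover, while the other comparisons separate bound dye, tag and chain length.

I expect the untagged chains to be cut faster, though I'm only moderately confident and carryover remains a suspicion. We should base the paper's rate on those chains.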